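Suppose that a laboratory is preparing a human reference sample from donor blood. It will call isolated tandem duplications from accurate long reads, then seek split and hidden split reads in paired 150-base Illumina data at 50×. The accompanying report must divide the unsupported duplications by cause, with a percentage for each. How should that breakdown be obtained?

The task involves explaining missing observations from a method whose sensitivity may vary among targets. Wherever recovery depends on sequence, some targets are undercounted, and success with the others gives no warning. Probes for individual malaria species, for example, can pass their controls yet miss parasites in tissue, possibly because the target RNA is folded. A broader probe is needed to expose the shortfall.

Here the long reads supply the broader view. Without examining their junction sequences, an analyst might attribute every gap to identical repeat copies, greatly inflating that category. In fact, around three in four unsupported duplications have junctions that short reads could distinguish. Correct reads across them are scarce, probably because they are sequenced badly.

The breakdown therefore needs both distinctiveness and coverage. Build a consensus of each alternative allele with 2 kb flanks, backed by at least three closely matching spanning reads. Align every 150-base breakpoint window to the reference with and without the duplication. The fraction scoring better with it is the expected support. Next, map the real short reads to the allele and count error-free crossings. Cross-tabulate the two, reporting expected support below 0.3 as uninformative, and 0.5 or above with fewer than five crossings as probably poorly sequenced. List intermediate cases separately, and refer those high on both measures for a review of alignment and calling.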